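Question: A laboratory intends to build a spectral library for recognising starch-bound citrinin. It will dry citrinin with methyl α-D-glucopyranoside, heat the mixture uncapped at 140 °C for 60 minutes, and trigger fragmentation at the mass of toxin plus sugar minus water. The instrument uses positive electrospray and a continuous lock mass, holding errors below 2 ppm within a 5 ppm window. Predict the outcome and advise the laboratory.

Model answer: Calibration drift is the obvious worry in a mass-triggered method, but the lock mass keeps errors well inside the window. More serious is that both the starting material and the product are assumed to represent the real ones. Similar structures do not guarantee similar reactions, and a targeted instrument ignores whatever it has not been told to select. With a glucoside replacing starch and a simple ester as the target, the library will be nearly empty, and samples screened against it could wrongly pass as free of bound toxin.

Two facts must be known here, since neither follows from that argument. Methyl glucoside depletes citrinin without giving useful amounts of identifiable conjugate, an effect that remains unexplained. Also, the conjugates seen with real starch have lost CO₂ as well as water, while the intact ester is barely detectable.

The laboratory should heat 200 µg citrinin with 100 mg soluble starch, then digest in 2 mL water with 100 µL heat-stable α-amylase at 95 °C for 30 minutes. It should trigger on m/z 369.154, 531.207 and the less certain 693.260, keeping peaks that elute before citrinin, exceed the digested starch blank more than twofold and are absent from citrinin heated alone.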